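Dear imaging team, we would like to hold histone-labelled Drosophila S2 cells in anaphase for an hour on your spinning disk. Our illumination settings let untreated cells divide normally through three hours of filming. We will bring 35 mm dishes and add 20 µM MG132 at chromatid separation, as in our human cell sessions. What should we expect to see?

Phototoxicity would be the usual concern, but your untreated cells already tolerate those settings.

Our concern is that the time allowed for a response comes from a different, faster system. Anything slower then registers as a failure. A TANGO2-family protein, for instance, can appear unable to bind heme when scanned promptly, because its signal takes hours to emerge.

Here the slow step is probably drug entry. Expect ordinary mitotic exit, because addition at separation is about 30–60 minutes too late for S2 cells. It would not mean that they resist MG132.

Please mark plenty of metaphase cells instead, acquire a baseline, then add 20 µM and leave it in. Cycle through the positions every five minutes and keep cells that begin anaphase 30–60 minutes after addition. Evidence for that window is limited, so confirm it on your first visit, and reserve at least two hours after dosing.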